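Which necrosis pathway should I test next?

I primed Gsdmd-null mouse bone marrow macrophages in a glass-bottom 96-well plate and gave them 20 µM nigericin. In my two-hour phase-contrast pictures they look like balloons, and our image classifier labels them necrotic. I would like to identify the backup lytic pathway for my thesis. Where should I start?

Best answer: Your trigger is nigericin, which can balloon Gsdmd-null macrophages, probably osmotically, while apoptotic caspases are active. Before chasing another pathway, repeat with 5 mM ATP, which shows apoptotic shape better. Film with a caspase-3/7 reporter and propidium iodide. Pyroptotic cells also become reporter-positive, so judge by order. Shrinkage and fragmentation with the reporter clearly ahead of dye entry indicate apoptosis, whereas swelling with both together, as in wild-type controls, indicates lysis. Results vary between labs, so keep nigericin wells alongside to check.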